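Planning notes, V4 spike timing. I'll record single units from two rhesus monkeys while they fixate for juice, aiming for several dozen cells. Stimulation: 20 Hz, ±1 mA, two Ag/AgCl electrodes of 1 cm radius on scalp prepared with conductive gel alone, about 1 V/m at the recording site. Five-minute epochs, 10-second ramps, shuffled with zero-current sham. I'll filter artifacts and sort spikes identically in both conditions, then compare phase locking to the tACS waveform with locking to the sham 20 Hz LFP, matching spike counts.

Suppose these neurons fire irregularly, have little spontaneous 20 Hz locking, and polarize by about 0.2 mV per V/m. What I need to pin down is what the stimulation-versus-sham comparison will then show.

I get about 0.2 mV of oscillating polarization from 1 V/m. That cannot fire a resting cell, but irregularly firing neurons already cross threshold through fluctuations of a few millivolts, so a small bias can advance or delay spikes. If firing probability changes by roughly 25–100% per millivolt, I'd get about 5–20% modulation across the cycle. The phase-locking value is half that depth, roughly 0.03–0.1, while the two half-cycles largely cancel in mean rate.

Is that above the noise? Five minutes at an assumed 5–10 spikes per second gives 1,500–3,000 spikes and a chance locking value near 0.02. The more responsive cells should clear it, and matching counts equalizes the bias.

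I do wonder about using different references, since a noisy LFP can understate locking compared with a clean sinusoid. But that needs substantial spontaneous locking to hide, and these cells have little. A clean reference cannot create locking in spikes that ignore it.

The artifact could also make spikes undetectable at certain phases, even with identical sorting. It would take phase-specific losses of roughly ten percent or more to mimic the effect. Because 20 Hz lies far below the spike band, that seems unlikely for well-isolated units and an unsaturated amplifier, and stable waveforms across phase would confirm it.

Then there is the unanaesthetized scalp, which will probably tingle. Rhythmic touch would need a strong, precisely timed route into V4 to dominate, which I doubt, and the local field is already sufficient. This comparison alone won't prove the route, though.

I expect a modest but clear population increase in phase locking during stimulation, from near chance to roughly 0.05–0.1 in responsive cells. A substantial subset should be individually significant, others will barely change, and mean firing rates should stay about the same.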